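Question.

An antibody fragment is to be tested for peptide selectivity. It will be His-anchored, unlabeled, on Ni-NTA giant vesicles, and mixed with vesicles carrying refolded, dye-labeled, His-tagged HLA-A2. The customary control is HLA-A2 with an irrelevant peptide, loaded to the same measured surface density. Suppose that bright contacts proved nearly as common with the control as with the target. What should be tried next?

Model answer. Unequal coating is the usual suspect, but the densities are matched.

Swapping the peptide leaves the rest of the protein facing copies of itself on neighbouring vesicles. Such encounters can produce adhesion without any recognised partner, probably because weak contacts cooperate between aligned molecules.

Both samples contain HLA–HLA pairs, so both could light up whatever the fragment does. Selectivity would be underestimated, and a good fragment might be abandoned.

The next experiment is to leave the fragment out. Refolded, labeled class I peptide-MHC can bind vesicles together and enrich unaided, so an irrelevant peptide doesn't make it inert. Image each complex alone at the assay loading, with CD58 alone for comparison. A background-subtracted contact intensity greater than the two free membranes added together, across three preparations, indicates self-binding. Then repeat the mixtures with a lipid dye marking the fragment vesicles, and compare peptides only at HLA–fragment contacts.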